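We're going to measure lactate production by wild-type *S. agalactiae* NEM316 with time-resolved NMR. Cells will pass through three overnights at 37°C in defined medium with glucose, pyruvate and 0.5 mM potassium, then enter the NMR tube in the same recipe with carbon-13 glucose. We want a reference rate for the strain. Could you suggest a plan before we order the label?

Confirm what will be in the tube. Those overnights enrich mutants of the fatty acid synthesis repressor FabT, so your reference rate could come from a genetically mixed culture that looks healthy.

Rehearse with unlabeled glucose, alongside Todd Hewitt controls. Sanger-sequence *fabT* from the stock and whole final cultures, looking for mixed peaks. Should the stock or controls contain mutants, start over from a verified colony. Should only defined medium yield them, your first option to test is preculturing in Todd Hewitt, washing twice and changing medium just before acquisition. Sequence the recovered cells too, and report rates from samples with wild-type traces.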